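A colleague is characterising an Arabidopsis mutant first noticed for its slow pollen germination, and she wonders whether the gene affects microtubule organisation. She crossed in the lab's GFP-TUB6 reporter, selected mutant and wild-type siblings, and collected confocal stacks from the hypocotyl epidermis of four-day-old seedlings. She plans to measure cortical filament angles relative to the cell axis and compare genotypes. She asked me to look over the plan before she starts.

My review was that she should proceed. Tagged tubulin becomes a poor choice inside Arabidopsis pollen grains, where it remains mostly diffuse even if a pollen isoform is expressed from its native promoter in the matching mutant. EB1 reporters fail there as well. For a movie spanning grain and tube, I would suggest a moderately expressed, LAT52-driven MAP4 microtubule-binding domain with an N-terminal tag. Reports on pollen markers are mixed, so anyone taking that route should check it against antibody staining.

Her stacks, however, come from hypocotyl epidermis. These are somatic cells, in which GFP-TUB6 is an established reporter of cortical arrays, and the way the mutant was discovered does not change that. Replacing it with a binding domain would take months and introduce a risk of bundling for no benefit.

She should project the outer cortex of each cell, measure angles against the long axis, and compare the same hypocotyl region in both genotypes, treating seedlings as the replicates. Her conclusions will apply to the hypocotyl, and her existing line is suitable for drawing them.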